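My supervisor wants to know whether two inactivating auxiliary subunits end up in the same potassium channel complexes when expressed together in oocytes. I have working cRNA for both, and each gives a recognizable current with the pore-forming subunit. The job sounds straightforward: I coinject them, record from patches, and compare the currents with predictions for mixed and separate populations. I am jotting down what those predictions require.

I need the incorporated proportions, and expression alone won't tell me those. In BK channels, equimolar human β2 and mouse β3a look like β2, although β3a is potent by itself and inactivates two to three times faster. That pair needs a 4- to 24-fold β3a excess, while any other needs its own titration. Keeping stocks and oocyte batch constant, I'll raise the weaker competitor's dose B against a fixed dose A of the stronger. Each assembly model will use the effective fraction p = sA/(sA + B), with one fitted advantage s that must describe every mix.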